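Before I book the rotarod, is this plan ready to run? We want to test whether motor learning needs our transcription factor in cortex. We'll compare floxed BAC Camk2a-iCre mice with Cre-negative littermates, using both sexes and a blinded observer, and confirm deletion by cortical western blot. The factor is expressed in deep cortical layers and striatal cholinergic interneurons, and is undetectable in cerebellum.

You're checking deletion only where you intend it, although the gene is also active elsewhere. That leaves the claim of specificity resting on the driver's name. A cell needs to make Cre only once to lose a gene for life, and uncommon cell types are easily left off a driver's list of targets.

Your blot would look equally good whether or not the striatal interneurons kept the factor. Since they influence movement too, you could assign a striatal deficit to cortex.

So the plan needs additions. This line recombines in about eight of every ten striatal cholinergic interneurons. If your allele deletes well, expect positive striatal nuclei to drop by 80–90%, even with the cells intact.

First cross the driver to a reporter, and measure the labeled fraction of cells positive for choline acetyltransferase (ChAT). In matched knockout and control sections, count factor-positive nuclei per square millimeter, and count ChAT-positive cells separately to assess survival. If both regions lose the factor, add a floxed group given viral Cre in cortex, with a control-virus group, and base the cortical claim on that comparison.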